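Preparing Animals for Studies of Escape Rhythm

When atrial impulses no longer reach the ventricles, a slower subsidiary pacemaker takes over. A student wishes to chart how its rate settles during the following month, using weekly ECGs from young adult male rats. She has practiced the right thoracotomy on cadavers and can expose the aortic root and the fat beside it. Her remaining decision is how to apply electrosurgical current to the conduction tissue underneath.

She should leave the surface unbroken. Needles inserted and then powered often seize in the muscle, so removing them can cause lethal blood loss. A wire 0.8 mm thick, polished blunt, can produce enduring block when simply held against the myocardium between fat pad and aorta during 3 seconds of coagulation at 25 W. She must avoid the aorta itself, which a 2 mm tip will usually injure fatally. Because success varies between groups, she should confirm that her first few rats survive and stay blocked for a month.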